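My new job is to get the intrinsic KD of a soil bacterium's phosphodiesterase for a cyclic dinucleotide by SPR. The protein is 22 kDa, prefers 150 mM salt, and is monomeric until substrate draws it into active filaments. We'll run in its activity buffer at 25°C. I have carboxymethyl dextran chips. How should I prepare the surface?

I'll be inferring one process from a disappearance, and a second route of disappearance would be added to its score. Microbiologists meet this when they estimate polysaccharide from Congo red lost from solution: gentamicin precipitates the dye too, mimicking binding.

Here the second route could be hydrolysis by subunits fixed close enough to assemble. Departing products would pass for dissociation, and I'd report binding as too weak. I can't count on filaments tightening it, since stacking brings no evident gain in a comparable ring nuclease. For my enzyme, all this needs testing.

So I'll make six surfaces, halving the coupling concentration from 1 µM to roughly 30 nM. Each gets substrate and, separately, an analogue that HPLC confirms isn't cleaved. I'll take the substrate's KD where it stops falling with density and check it against the analogue's. If signal fades first, I'll report an upper bound.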